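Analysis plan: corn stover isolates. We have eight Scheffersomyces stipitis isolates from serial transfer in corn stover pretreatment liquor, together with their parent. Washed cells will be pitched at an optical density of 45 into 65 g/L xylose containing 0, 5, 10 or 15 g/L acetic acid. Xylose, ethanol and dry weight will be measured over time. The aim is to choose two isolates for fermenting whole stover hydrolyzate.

Every strain, including the parent, will be precultured separately on glucose and on xylose and harvested before the sugar runs out. Adaptation may have improved the switch from glucose to xylose, which xylose-grown inocula bypass, so the two rankings could reverse. We will calculate uptake as xylose consumed / (time × mean biomass) over a common interval that starts at pitching, includes the lag and ends before any culture exhausts its xylose. Isolates will be ranked against the parent within each preculture. If rankings conflict, the glucose-grown ranking will decide, because cells in whole hydrolyzate consume glucose first.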